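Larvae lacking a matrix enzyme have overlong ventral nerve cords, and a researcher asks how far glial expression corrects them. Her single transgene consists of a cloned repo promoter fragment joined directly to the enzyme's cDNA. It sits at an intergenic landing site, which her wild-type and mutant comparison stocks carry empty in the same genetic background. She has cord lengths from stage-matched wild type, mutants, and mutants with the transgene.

Let the wild-type mean be W and the mutant mean be M. Transgenic mutants average R = M + e − r, where r is the length removed by expression and e is any change caused by the tools used to deliver it. Hence M − R = r − e.

The term e matters when a driver is itself a mutation. The repo-GAL4 enhancer trap, for example, disrupts repo and can worsen a cord defect, so experiments using it need mutants carrying that driver as their baseline.

Here the repo sequence is only a cloned promoter fragment. Both native copies of repo are intact, no GAL4 is made, and the landing site interrupts no gene and is shared by all groups. There is no driver to contribute e, so the expression reduces to M − R = r.

She should make the ordinary comparison with the data she has. The shortening is M − R, reported with a Welch confidence interval using each larva as one observation. Because the original excess length is M − W, the fraction corrected is (M − R)/(M − W).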